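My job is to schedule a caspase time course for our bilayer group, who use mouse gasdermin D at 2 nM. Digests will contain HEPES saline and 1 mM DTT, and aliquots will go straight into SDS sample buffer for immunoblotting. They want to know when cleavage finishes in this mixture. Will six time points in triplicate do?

An unvaried additive in large excess makes me pause, because its weak side effects can bias every replicate alike. Millimolar DTT can lower stable membrane binding of nanomolar gasdermin D. Findings are mixed, so people counting spots should omit it, check density with and without it before sizing, and test for existing S-acylation.

For that loss to mislead me, though, my signal would have to depend on membrane retention. I'm loading whole aliquots, so a fragment appears whether or not it could bind a bilayer. I'll keep the buffer, run three independent digests at six times, and report when the full-length band disappears.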